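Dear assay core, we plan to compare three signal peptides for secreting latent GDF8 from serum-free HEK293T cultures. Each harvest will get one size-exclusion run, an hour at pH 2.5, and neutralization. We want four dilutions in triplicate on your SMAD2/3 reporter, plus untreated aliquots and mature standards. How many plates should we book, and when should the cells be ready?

Before counting wells, consider that you are measuring one ingredient of a mixture with cells that respond to several. Whatever else registers gets added to your product. Protein assays on fat cells suffer this way, since albumin left from isolation is counted as cellular protein.

Your column leaves host proteins behind in the pool, and such material can signal after acid even without expressed GDF8. Latent TGFβ may be responsible, and would pass your untreated and dilution controls. Your weakest construct would be flattered most.

We should therefore quantify only what the selective antagonist GASP1 blocks. Please supply an identically purified empty-vector mock and buffer, both acid-treated. Five materials at four dilutions, in triplicate, with and without 100 nM GASP1, need 120 wells. Book four 96-well plates to accommodate untreated aliquots and standards too. We'll convert responses to concentrations before subtracting, and compare the resistant activity with the mock. Reserve a second run for acid-free confirmation, allowing us one day beforehand to transfect the reporter cells with the activating protease TLL2.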